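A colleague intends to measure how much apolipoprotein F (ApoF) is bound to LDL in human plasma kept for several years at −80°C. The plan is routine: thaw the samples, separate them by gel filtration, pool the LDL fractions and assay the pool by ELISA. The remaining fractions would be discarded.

Keep the later fractions and assay through to beyond albumin. During storage at −80°C, the LDL peak loses ApoF and a 96 kDa peak emerges, probably released from LDL. In practice, about a fifth is missing by six months, so after years the proposed pool would miss most of it. That pool is suitable for plasma frozen for two months at most, which is the better material when available. For this archive, add the ApoF amounts in the LDL and 96 kDa peaks, divide by the plasma volume loaded, and label the result an estimate.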